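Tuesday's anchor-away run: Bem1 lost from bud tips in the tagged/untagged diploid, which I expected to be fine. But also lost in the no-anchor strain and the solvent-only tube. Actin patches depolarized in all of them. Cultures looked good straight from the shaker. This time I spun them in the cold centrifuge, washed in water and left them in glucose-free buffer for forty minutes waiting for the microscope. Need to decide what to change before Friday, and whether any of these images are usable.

The handling is almost certainly responsible, chiefly the forty minutes without glucose. Glucose withdrawal depolarizes yeast actin within minutes, and cold and a water wash add further stress. Loss in both the no-anchor and solvent controls means you don't need anchoring to explain any of it.

For Friday, keep cells in log phase in synthetic complete medium with 2% glucose at growth temperature throughout. Skip the wash and let them settle for five to ten minutes on concanavalin A coated glass, or use an agarose pad made with that medium. If you must concentrate them, spin briefly at room temperature. Leave cultures shaking until the microscope is free, then stagger treatment, keeping rapamycin or solvent in the imaging medium. If timing is unpredictable, fix directly in the medium with about 4% formaldehyde for ten minutes, after checking that your Bem1 signal survives it.

Beforehand, compare untreated cells straight from the shaker with some given Tuesday's treatment. If only the latter depolarize, you have your answer. If both do, check the mounting and illumination.

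Tuesday's images can't tell you whether anchoring affects polarity, or whether the diploid is protected. At most they show whether the tagged protein reached the anchor. On Friday, image the solvent control first and last, and proceed only if small buds have bright Bem1 tips.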